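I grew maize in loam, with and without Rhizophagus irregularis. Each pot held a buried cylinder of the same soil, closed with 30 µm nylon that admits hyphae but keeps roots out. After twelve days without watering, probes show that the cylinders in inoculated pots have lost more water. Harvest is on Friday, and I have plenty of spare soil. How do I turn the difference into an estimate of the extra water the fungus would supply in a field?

Subtraction alone could overstate that benefit. Drying loam can lose contact with nylon and strand water in your controls, so hyphae may merely restore flow that field soil allows anyway.

1. On Friday, measure water content inside and outside every cylinder.
2. Pack replicate fungus-free cores, 5 cm tall, at your pot density. Give half a horizontal mesh at mid-height.
3. Saturate them and insert tensiometers 1.25 cm above and below the middle. Let the tops evaporate, logging potentials and weighing twice daily. A larger potential difference with mesh at similar flux reveals a barrier.
4. Convert each pot's outside water content to potential with your loam's retention curve. Taking that as the upper reading, look up the lower readings with and without mesh, and convert both back to water contents. Flag anything beyond the sensors' range.

Controls should match the mesh prediction. If inoculated cylinders match the no-mesh prediction, bridging is enough to explain your result. Only further drying suggests an additional benefit, after allowing for replicate scatter, distance and drying rate. Evidence for this barrier is limited, so let your own cores decide whether a correction is needed.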